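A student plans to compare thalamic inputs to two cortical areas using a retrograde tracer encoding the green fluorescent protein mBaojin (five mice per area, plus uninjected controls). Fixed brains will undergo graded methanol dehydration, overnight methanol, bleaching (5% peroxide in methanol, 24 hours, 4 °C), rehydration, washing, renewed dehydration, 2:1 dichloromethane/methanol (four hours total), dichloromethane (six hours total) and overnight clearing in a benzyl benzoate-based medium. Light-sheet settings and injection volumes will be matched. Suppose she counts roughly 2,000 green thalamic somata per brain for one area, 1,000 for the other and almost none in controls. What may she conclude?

Prolonged methanol, peroxide and dichloromethane would largely extinguish ordinary GFP, so the first question is whether these green somata really contain fluorescent tracer. mBaojin derives from the unusually stable StayGold, although that alone would not guarantee survival. The stronger evidence is her result. Identically processed, uninjected brains show almost no cells, so ordinary autofluorescence cannot explain thousands of thalamic somata far from the injection sites. Enough fluorescence has evidently survived for counting.

Some dim cells may have been lost. To create a twofold difference, however, that loss would have to fall much more heavily on one group, and both share the fluorophore, processing, imaging settings and roughly the same tissue depth. Fading is chiefly a reason to treat the counts as relative rather than complete.

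Provided the difference is consistent across the five mice per group, she may conclude that both areas receive thalamic input, and that about twice as many thalamic neurons detectable with this tracer project to the first injection site as to the second.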